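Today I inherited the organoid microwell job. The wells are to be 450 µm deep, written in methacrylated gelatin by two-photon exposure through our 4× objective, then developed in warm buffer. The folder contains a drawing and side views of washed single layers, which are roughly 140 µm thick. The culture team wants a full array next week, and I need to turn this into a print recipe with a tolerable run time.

What I lack is any evidence that a stack will withstand washing. Four layers about 105 µm apart would reach the right height on paper. However, an elongated voxel may be well crosslinked only at its centre, so overlapping layers can still shrink, warp or come apart. The usable spacing could be about five times smaller than the thickness suggests, which points me towards 30 µm. That guide comes from one different material and one objective, and the mechanism is unconfirmed. Gelatin also swells, so it needs its own calibration.

1. I will use single layers only to establish which powers and speeds leave something behind after washing. Seeing a feature just after writing does not count.
2. Within that range, I will print 100 × 100 × 450 µm blocks, crossing spacing with power at several speeds. The hatch distance and coverslip coating will match the array's.
3. I will cover 10 to 100 µm in increments of 10 µm, which takes me below a tenth of the measured thickness.
4. After the normal warm wash, I will collect fluorescence side views in buffer. I will score survival and shape, then graph actual height over intended height against spacing.
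5. Wherever blocks are low, misshapen or absent, I will bring the layers closer before touching anything else. Added power can make a stack taller without making it sound, and slow scanning is unlikely to save it. Intact blocks that overshoot will make me suspect overcuring, allowing for swelling.
6. I will keep the largest spacing that dependably gives whole blocks near 450 µm. This is the decision that matters most. To cut the run time, I will then increase speed as far as the washed blocks permit.
7. Before committing to the array, I will image one real well both before and after development.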